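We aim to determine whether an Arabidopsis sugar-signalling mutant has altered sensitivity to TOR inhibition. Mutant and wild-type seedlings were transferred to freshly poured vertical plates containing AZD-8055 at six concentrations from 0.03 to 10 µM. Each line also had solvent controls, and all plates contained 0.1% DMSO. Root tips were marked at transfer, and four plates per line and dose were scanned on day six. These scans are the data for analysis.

A quickly calculated six-day total would understate sensitivity if the drug had stopped working partway through. That can happen with poorly soluble inhibitors such as rapamycin near 10 µM, whose effect on agar may fade within two days. Such cases call for daily growth increments relative to controls. These plates, however, contain AZD-8055, which gives sustained inhibition of Arabidopsis roots. Total growth is a fair measure, and we will use the existing scans in a standard endpoint analysis.

Each root will be traced from its transfer mark to its final tip. We will average within plates and express each plate mean as a fraction of the same line's solvent mean, so that an inherently short root is not mistaken for a sensitive one.

We will fit relative growth against log concentration for each line and estimate the dose that halves growth, expected to be around 0.6 µM for wild type. The main result will be the mutant-to-wild-type ratio of these doses, with a confidence interval treating plates as replicates. An interval wholly below 1 will indicate greater sensitivity.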